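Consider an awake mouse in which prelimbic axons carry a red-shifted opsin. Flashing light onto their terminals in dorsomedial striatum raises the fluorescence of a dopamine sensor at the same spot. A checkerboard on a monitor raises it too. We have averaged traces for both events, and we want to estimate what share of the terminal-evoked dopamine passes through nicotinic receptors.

The natural first attempt is to inject mecamylamine intraperitoneally. In a simplified linear model, let B be the baseline peak, f its nicotinic share, b the fraction of that share suppressed, and r the fraction surviving rundown and handling. The later peak is P = Br(1 − fb).

Saline gives P/B = r. Defining R = 100 × P/B therefore yields fb = 1 − R(drug)/R(saline).

A null result thus means that either f or b is small. Suppressing the checkerboard response cannot settle which, since 10 mg/kg can halve visual responses yet spare optogenetic ones. Artificial drive might overcome partial block, although that is untested.

We must therefore raise b locally, because peripheral effects limit systemic dosing. Record baseline through an optofluid cannula, which joins a fiber to a drug channel. Infuse 2 µg/µL mecamylamine at 0.06 µL/min for 10 minutes, record again, and repeat with saline another day.

Provisionally, expect fb somewhat above one half. Incomplete block makes this underestimate f, whereas NMDA receptor block could inflate it, so check that evoked acetylcholine survives.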